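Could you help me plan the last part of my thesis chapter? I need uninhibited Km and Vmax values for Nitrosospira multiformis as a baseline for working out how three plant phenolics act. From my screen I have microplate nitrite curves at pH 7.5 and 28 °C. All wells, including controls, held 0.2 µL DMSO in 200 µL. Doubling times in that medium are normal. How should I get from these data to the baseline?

Plan on fresh curves without DMSO, because your baseline should come from those. Your wells contained 0.1%, enough to depress apparent Km and Vmax by anywhere from around 10% to a third even when cells double normally. Your organism also appears to respond more strongly than Nitrosomonas europaea. Not every lab sees the same effect, so you need your own comparison and cannot simply scale the numbers up.

1. Mark the existing estimates as "measured in 0.1% DMSO, probably low." Decide now how much bias you could accept, for example ratios between 0.90 and 1.10.

2. Grow four independent cultures, wash them, and split each between solvent-free medium and 0.1% DMSO. Assay the halves together. If you have room, add 0.05% and 0.2% to see whether the response follows dose.

3. Take ammonium all the way to saturation. A joint fall in Km and Vmax barely shows at low substrate.

4. Stay at pH 7.5 and 28 °C, and say which substrate form your Km uses. Free ammonia equals total ammonium multiplied by 1/(1 + 10^(9.15 − 7.5)), or about 0.022.

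5. Fit v = Vmax × S/(Km + S) curve by curve. Within each culture, divide the DMSO estimate by the solvent-free estimate for each parameter. Do not rely on Vmax/Km, where the shifts can cancel.

6. Log those ratios, calculate mean ± 3.18 × SD/√4, and exponentiate for 95% limits. Your old controls qualify only if both intervals sit wholly within your chosen range. Merely getting p above 0.05 will not do.

7. For the mechanism experiments, dissolve the phenolics in medium, accepting a narrower dose range. If one needs DMSO, use the same minimal amount at every dose, with solvent-only and solvent-free controls.

8. In the chapter, present solvent-free means and confidence intervals across cultures, then list the solvent effect separately, since those intervals capture only precision.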